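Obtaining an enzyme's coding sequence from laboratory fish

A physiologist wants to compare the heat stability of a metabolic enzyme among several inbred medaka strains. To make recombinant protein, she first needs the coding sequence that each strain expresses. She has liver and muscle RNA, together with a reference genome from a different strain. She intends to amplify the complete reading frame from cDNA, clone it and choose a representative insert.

The most frequent insert need not represent the most frequent message. Inbreeding removes differences between alleles but leaves duplicated exons in place. When two first exons join the same downstream exons, differences in their 5′ UTRs can let the scarcer transcript dominate a PCR. Another forward primer may favour the other transcript.

The design therefore needs at least two forward primers from the beginning. After searching the reference for upstream exon copies, place one primer near the start codon and another, without overlap, farther up the UTR. Pair each separately with one 3′ UTR primer for every strain and tissue. Clone products of all sizes, read about a dozen inserts per reaction, and classify them by UTR and coding sequence.

Agreement, with no recurring alternative beyond splice variants, justifies choosing one insert. Anything else calls for sequencing the genomic locus and its upstream region, so that each form is assigned to a copy or allele before protein is made. Predominance is measured by 5′ RACE from a shared exon, which needs no gene-specific forward primer.

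How often primers reverse a majority is unknown, and two agreeing primers can still overlook a divergent copy.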